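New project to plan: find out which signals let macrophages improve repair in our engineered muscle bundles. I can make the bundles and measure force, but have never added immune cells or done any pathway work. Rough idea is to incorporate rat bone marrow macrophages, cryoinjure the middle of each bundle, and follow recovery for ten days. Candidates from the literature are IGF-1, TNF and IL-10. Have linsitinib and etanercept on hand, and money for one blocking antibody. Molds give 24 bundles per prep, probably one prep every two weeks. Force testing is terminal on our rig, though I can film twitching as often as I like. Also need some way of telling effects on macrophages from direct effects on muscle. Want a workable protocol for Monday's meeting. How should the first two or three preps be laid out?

I'd establish a macrophage benefit first, screen signals second, and locate the effect third.

1. Prep one: compare bundles with and without macrophages, injured and uninjured, six each. Differentiate marrow for seven days in 20 ng/mL M-CSF and start with one macrophage per ten muscle cells at casting. Injure at your usual maturity, fixing probe size and contact time. Film paced twitches before injury and every two days, then measure force on day 10.

2. Prep two: injure everything and test vehicle, linsitinib (0.5 µM), etanercept (10 µg/mL) and rat-reactive anti-IL-10 (about 5 µg/mL) in macrophage bundles, alongside IgG and muscle-only controls, four each. Dose from injury and at every feed. This will only detect large effects.

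3. Prep three: test the best inhibitor against its control in injured bundles with and without macrophages, six each. A larger effect with macrophages implicates the pathway in their benefit.

Before dropping a candidate, retest it in bundles left drug-free until just before twitch recovery normally begins. A signal can have different early and late roles, so blocking it from injury onward may hide an effect.

To identify the responding cell, follow up with macrophage-conditioned medium on muscle-only bundles, adding inhibitor either during conditioning or after collection. Linsitinib also blocks insulin receptors, so check your medium's insulin.

Freeze spent medium throughout, and buy the antibody only once prep one works. If it shows no benefit, spend prep two adjusting injury severity and macrophage number.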